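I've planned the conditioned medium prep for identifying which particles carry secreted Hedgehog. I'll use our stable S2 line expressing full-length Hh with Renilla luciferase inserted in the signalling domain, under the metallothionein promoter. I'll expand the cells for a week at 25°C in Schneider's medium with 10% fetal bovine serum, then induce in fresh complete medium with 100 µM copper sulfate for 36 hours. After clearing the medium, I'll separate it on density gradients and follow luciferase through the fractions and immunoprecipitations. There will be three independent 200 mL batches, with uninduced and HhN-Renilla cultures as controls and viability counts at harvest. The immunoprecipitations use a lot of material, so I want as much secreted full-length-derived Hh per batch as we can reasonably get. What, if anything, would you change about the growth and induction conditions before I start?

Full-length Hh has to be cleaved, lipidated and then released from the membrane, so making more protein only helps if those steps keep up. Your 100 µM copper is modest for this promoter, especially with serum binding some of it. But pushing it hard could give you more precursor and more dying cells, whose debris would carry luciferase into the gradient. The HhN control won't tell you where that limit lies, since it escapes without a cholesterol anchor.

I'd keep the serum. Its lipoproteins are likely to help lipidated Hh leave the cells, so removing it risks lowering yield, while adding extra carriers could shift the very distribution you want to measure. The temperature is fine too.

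Does the medium supply enough of what processing consumes, though? Hh uses cholesterol to cleave itself, and insect cells cannot make sterols, so yours depend on what they get from 10% serum. Enough for growth need not be enough for an overexpressed precursor. The risk is that much of your fusion stays uncleaved inside the cells, however well you induce it, while HhN is secreted normally because it skips that reaction.

I'd add a water-dispersible cholesterol supplement made for cell culture, at the supplier's recommended strength, during the expansion week and again in the induction medium. Give the control cultures the same supplement, and keep 100 µM copper for 36 hours.

I can't predict the size of the gain, so before the 200 mL batches, compare small flasks with and without it, looking for more luciferase in the medium and a higher ratio of processed Hh to precursor on a lysate blot. Run both media through a gradient too, since added lipid could shift the particles you want to identify.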